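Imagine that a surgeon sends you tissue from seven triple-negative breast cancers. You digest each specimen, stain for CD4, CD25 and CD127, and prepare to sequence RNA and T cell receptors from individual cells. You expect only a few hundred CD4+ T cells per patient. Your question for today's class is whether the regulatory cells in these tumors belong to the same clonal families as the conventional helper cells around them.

CD127 on a CD25+ cell does not guarantee conventional identity inside a breast tumor. You learned that rule of thumb for blood. Here, double-positive cells can resemble activated tumor Tregs, and much of the clone sharing with Tregs can involve them.

Picture a family with half its members in the Treg gate and half in the double-positive gate. Call the second half conventional, and you announce a family spanning two lineages, although every member may be Treg-like. Throw that half away, and you miss a possible intermediate.

So keep three groups: CD25-negative cells at any CD127 level, CD25+CD127-low cells, and CD25+CD127+ cells. With so little material, index-sort every CD4+ T cell, saving its staining values, and draw the gates afterward.

Next, ask the transcripts, comparing all three groups within one tumor. Expect double-positive cells to show regulatory genes such as FOXP3 and CTLA4, tumor Treg genes such as CCR8 and LAYN, and activation genes such as TNFRSF4 and TNFRSF9. Expect some IL7R, though less than in conventional cells. If you find high CD40LG, TCF7 and ANXA1 without the regulatory program, favor conventional identity. Question the Treg gate as well, since cells with scant FOXP3 and abundant CXCL13, PDCD1 and IFNG may not be regulatory.

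Now count, patient by patient. For each of the three pairs, multiply each clone's two frequencies, add the products, double the total, and divide by the sum of all squared frequencies in both groups. That is Morisita–Horn similarity. Identify families present in all three groups, and add up the Treg frequencies of families shared with each other group. Merge groups only to test sensitivity. Then consult your measured purity, because 1–3% contamination can plant a dominant clone in the wrong group.

Remember that this picture comes from few tumors, which is why you check it. It proves neither suppression nor who converted into whom.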